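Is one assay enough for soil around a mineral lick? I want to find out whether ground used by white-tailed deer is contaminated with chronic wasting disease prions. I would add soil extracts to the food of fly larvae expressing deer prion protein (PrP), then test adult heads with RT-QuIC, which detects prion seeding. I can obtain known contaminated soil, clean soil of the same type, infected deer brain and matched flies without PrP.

Test your known soils before relying on heads alone. With blood from infected white-tailed deer, these flies lose climbing ability faster and die younger while their heads stay RT-QuIC negative. Whether soil behaves likewise is an open question, but if it does, you would declare contaminated ground clean.

Feed coded extracts of both soils, buffer and 1:100 infected brain to third-instar larvae of both lines. Move adults to clean food at 25 °C. At successive ages, tap down three groups of 15 age-matched, mated females per treatment and calculate (N + top − bottom)/(2N). N is the total, and top and bottom are counts in fixed zones at a fixed time. Log deaths three times a week, compare them by log-rank test, and assay heads at 40 days.

Troubleshoot if the brain control fails, clean soil causes harm, non-PrP flies suffer, or contaminated soil gives neither harm nor seeding. If contaminated soil also yields seeding, try more known soils before trusting RT-QuIC. If it harms only PrP flies without seeding, read the lick samples by climbing and survival and report hits as presumptive.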